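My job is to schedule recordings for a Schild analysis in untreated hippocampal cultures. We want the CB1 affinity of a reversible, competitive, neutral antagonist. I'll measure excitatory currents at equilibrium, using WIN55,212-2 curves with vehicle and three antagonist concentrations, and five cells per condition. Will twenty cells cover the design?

I'm judging a receptor through one strong agonist, which can conceal losses when there is capacity to spare. Probably for that reason, WIN's curve and EC50 can survive a treatment that nearly abolishes endocannabinoid signaling. Labs' results vary, so before calling CB1 intact after such a treatment, I would check with 2-AG and THC.

But this compound competes reversibly for the site. Schild analysis compares agonist concentrations that give equal responses, and so equal occupancy, which makes any reserve cancel out. WIN's curve must shift by the usual dose ratio.

I'll book the twenty cells, spread the four conditions across platings, and use WIN alone. Then I'll plot log(dose ratio − 1) against log antagonist concentration to obtain the affinity.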